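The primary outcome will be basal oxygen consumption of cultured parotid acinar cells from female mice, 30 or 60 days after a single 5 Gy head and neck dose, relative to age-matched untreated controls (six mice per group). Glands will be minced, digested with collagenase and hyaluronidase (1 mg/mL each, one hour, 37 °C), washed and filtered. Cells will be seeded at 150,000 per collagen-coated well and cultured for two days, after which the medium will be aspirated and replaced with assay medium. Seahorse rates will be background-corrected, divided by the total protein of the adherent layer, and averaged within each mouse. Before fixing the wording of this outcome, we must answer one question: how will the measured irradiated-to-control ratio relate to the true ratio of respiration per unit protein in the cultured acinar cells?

The measured ratio should approximate the true ratio of respiration per unit protein in the cultured cells, with no appreciable bias expected in either direction.

The one plausible route to a false decrease is that cells from irradiated glands die more readily during isolation or culture. To lower the ratio, however, dead cells would have to remain in the well and contribute protein without consuming oxygen. A spurious 20% deficit would require about a fifth of the protein in irradiated wells to be dead material, over and above any in controls. That is unlikely with this procedure. Cells killed acutely by the dose will have been cleared in the animal well before day 30. Those killed by digestion are washed out or fail to attach, and those dying in culture mostly detach and leave when the medium is replaced. Because only the adherent layer is assayed for protein, lost cells drop out of both the oxygen reading and the denominator. Poorer survival would therefore give sparser wells without materially lowering the normalized rate.

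The outcome will be worded as basal oxygen consumption per microgram of adherent protein after two days in culture, expressed relative to age-matched controls. It will be reported separately for days 30 and 60, with 95% confidence intervals and the mouse as the unit of analysis. A ratio of 0.8 will be read as about 20% lower respiration per unit protein in cells cultured from irradiated glands.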